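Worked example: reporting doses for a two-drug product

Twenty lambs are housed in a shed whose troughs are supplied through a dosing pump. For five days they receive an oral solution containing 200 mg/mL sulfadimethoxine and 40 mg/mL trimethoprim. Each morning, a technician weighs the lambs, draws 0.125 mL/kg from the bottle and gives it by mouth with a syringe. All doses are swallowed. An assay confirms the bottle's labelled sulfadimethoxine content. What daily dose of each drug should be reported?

Use the labelled ratio. Multiplying 0.125 mL/kg by 200 mg/mL gives 25 mg/kg of sulfadimethoxine daily, and one fifth of that gives 5 mg/kg of trimethoprim.

The ratio becomes unreliable when a product travels from concentrated stock through a pump and pipes. Most of the less soluble ingredient can be lost along the way, so each drug then needs its own trough assay. These lambs, however, received the solution straight from the bottle by syringe. It never entered the water system, so report both ingested doses as calculated.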